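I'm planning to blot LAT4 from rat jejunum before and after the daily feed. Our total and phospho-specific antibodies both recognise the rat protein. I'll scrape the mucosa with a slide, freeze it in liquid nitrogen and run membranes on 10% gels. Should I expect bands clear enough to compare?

Species cross-reactivity would be most people's worry, but your antibodies settle that. Mine is that your target will sit among unrelated enzymes, which keep working after harvest. In yeast membrane assays, resident enzymes can split a fatty acid product so quickly that it seems hardly to have formed.

Scraping probably gives digestive proteases similar access to LAT4 by breaking cells open. I suspect you would get weak or fragmented bands and miss a feeding response, though that needs checking in rats.

In mice, scrapings can be too degraded for LAT4 blotting, whereas the slower villus preparation gives usable protein and detectable phosphorylation changes. Wipe and wash the opened gut three times in calcium- and magnesium-free PBS, rotate it for 30 minutes with 2 mM EDTA, and shake villi into fresh buffer. Stay at 0–4°C with protease and phosphatase inhibitors. Try both methods on adjacent segments first: if I'm right, villi should give more full-length LAT4.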